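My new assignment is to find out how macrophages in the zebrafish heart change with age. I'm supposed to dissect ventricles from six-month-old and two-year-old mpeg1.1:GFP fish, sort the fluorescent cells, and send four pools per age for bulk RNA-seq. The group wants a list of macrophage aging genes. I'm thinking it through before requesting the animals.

Most people would gate on GFP and label the tubes "macrophages." In whole five-day gl22 larvae, though, that gate also collects other immune cells and cells expressing skin and collagen genes. The reporter appears to label some of those types in adults too. How much this affects heart sorts is an open question, so I need to check mine. An old ventricle with a different cell mixture could hand me false aging genes.

I'll put pilot sorts from both ages on slides for HCR, probing *mfap4* against a second-color cocktail of *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*. Since that panel comes from larvae, I'll confirm it in adult tissue and run a no-probe control. Both ages must reach 95% *mfap4*-only cells.

Below that, I'd try fish carrying an additional red macrophage reporter. It's only a candidate fix, so I'd need fresh counts and a search for macrophages stranded in the GFP-only gate. Aging a new cross would also take two years. If the pilot fails and no old double-reporter fish are available, I'll use single-cell sequencing and identify macrophages by their markers.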